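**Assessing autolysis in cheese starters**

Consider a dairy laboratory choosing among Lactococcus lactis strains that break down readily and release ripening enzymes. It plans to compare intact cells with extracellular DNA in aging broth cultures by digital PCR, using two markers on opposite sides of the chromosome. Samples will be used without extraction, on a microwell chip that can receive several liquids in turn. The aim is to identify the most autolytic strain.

The counts arise from how DNA travels into wells. An intact cell delivers both markers together, whereas fragments of a released chromosome usually arrive separately. The chip therefore records the sample's condition at partitioning, including any breakage during preparation.

PCR reagents lyse Neisseria gonorrhoeae, and aging lactococci could conceivably suffer similarly. Conventional premixing would then risk crediting a strain with autolysis that really occurred in the reaction tube. Even the fastest operator leaves some exposure.

Dilute the culture in fresh medium so that most wells stay empty, and load it alone. Add the PCR mix, seal promptly with oil, and heat for 10 minutes at 95°C before cycling. Run cell-free supernatant as the reference for released DNA.

This sequence is practical for gonococci, but any gain over prompt premixing must be judged in the system at hand. Divide one starter culture equally between replicate runs of both procedures. Fewer double positives or more single positives after premixing reveal a bias. For this strain comparison, adopt cells, then mix, then oil as the default.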